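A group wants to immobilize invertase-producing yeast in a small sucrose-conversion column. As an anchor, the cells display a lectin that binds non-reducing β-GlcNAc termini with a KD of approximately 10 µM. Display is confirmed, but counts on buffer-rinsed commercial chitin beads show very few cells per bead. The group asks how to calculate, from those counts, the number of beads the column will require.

The requirement is B = N/q, where N is the desired cell number and q is cells retained per bead. First consider what determines q.

A contact region containing M sugar residues, in chains averaging L residues, holds about M/L non-reducing ends. If a fraction f is accessible, the cell can reach n = fM/L. Long chains and crystalline burial both reduce n. Micromolar bonds are typically brief, so retention requires several together. When n is too small, extra lectin cannot help, q approaches background, and B becomes misleadingly large.

Adding c accessible internal cuts gives roughly n + c ends. Therefore, partially digest the beads with endo- and exochitinases before sizing the column. Sample several digestion times, wash out competing sugars, and compare displaying and non-displaying yeast on digested and untreated beads. Select the least digestion giving clear specific attachment to intact beads, then recalculate B using the background-corrected q.

This explanation is inferred from brief assays of one lectin on one bead product. Verify retention under prolonged flow separately.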